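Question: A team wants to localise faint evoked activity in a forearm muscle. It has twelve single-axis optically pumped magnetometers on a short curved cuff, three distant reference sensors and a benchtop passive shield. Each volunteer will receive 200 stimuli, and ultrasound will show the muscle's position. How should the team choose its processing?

Model answer: Closely spaced detectors see part of a local signal as common to them all, just as they see distant disturbances. Subtracting what is common therefore removes some of each, and its value depends on which loses proportionally more. A team that picked the pipeline with the biggest muscle response could thus pick the noisiest, and misplace the activity.

Over the brain, first-order homogeneous field correction can improve such an array's signal-to-noise ratio and localisation even while halving its amplitudes. Muscle fields differ, so it should be included subject to a test.

Filter, exclude bad channels and regress the references. Use the sensor orientations to project the three uniform components from the data and the forward model, lowering the rank by three. Repeat without the projection on the same trials. Choose the corrected version if the baseline-subtracted peak, divided by baseline standard deviation, grows across volunteers and the source lies within the imaged muscle.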